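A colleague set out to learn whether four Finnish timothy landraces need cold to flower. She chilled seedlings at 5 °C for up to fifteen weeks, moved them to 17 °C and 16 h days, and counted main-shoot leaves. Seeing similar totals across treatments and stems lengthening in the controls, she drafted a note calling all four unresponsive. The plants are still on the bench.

The note should say "undetermined" for now. Timothy can depend on cold without producing fewer leaves, and lengthening stems may carry vegetative apices.

She should follow heading to about day 100, count non-heading plants, and separate generative tillers from elongating and vegetative ones, dissecting where unsure. "Unresponsive" stands only if controls head as promptly and completely as chilled plants. If cold improves heading, the landrace is facultative, and if only chilled plants head, it is cold-requiring. Her conclusion must specify 16 h, as northern material may flower unchilled at 20 h.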